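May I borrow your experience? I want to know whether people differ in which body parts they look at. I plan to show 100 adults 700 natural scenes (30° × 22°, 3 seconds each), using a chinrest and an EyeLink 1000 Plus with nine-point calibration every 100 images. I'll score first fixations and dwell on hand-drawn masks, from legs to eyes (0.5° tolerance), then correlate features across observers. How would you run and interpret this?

I'll think through what each part of the setup does besides its intended job. The chinrest steadies the head but allows some settling, and the screen changes pupil size, which can shift estimated gaze. Calibration can leave an offset shared by a whole block. Could these make someone look like a mouth viewer rather than an eye viewer? With errors of roughly 0.5°, they could on a head 2° tall, where those features are only about 0.6° apart. Heads, torsos and legs on larger figures are separated by several degrees, however. Seven calibrations also average down random offsets, leaving only persistent personal bias. I'd expect some contamination of small facial features, but too little to generate the broad pattern.

The masks have a side effect too, because the 0.5° tolerance makes neighbours overlap. Counting one fixation twice would build in positive correlations, so I'd assign it to the nearest feature. Likewise, the three-second presentation sets a fixed budget, so more time on heads leaves less for everything else. That doesn't create stable individual differences, but it makes some negative correlations unsurprising.

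I would run the study as planned, validating each calibration to about 0.5°, checking drift between images and defining the first fixation as the landing point after the first saccade. I'd express body parts as shares of looking at people, and eyes and mouth as shares of looking at faces. I'd then estimate consistency across separately calibrated blocks and repeat the eye and mouth analysis on faces where they are at least 1.5° apart.

With 700 scenes, I expect reliable individual differences, clearest for dwell and frequently viewed features, and noisier for first fixations on limbs. I'd interpret them as real differences in how people view others in static scenes, and read the correlations as gaze tendencies that go together or trade off, without inferring a shared cause.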